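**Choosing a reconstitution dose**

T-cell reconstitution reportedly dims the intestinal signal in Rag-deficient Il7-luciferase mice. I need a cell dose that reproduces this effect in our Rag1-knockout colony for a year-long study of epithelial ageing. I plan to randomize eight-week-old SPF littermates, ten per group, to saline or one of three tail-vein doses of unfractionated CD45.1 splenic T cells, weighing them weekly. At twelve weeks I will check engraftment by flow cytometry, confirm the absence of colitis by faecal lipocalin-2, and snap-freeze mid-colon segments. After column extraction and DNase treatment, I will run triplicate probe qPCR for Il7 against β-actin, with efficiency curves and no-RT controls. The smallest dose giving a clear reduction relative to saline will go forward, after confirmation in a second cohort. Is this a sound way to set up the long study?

I first need to ask whether the qPCR measures the same thing as the reporter. Intestinal luminescence sums light from every expressing cell, so it depends on both the number of those cells and the activity of each. Il7 relative to β-actin is closer to an average per cell. The two should agree if T cells turn down transcription, but need not if they change the amount of epithelium.

That second possibility seems realistic. Epithelial cells are a major source of intestinal IL-7, and lymphocytes can alter their proliferation and survival. If Rag-deficient mice have an expanded epithelium that shrinks after reconstitution, total light would fall while Il7 and β-actin transcripts declined together. The ratio could then barely move at an effective dose, though findings on this epithelial effect vary from lab to lab. Conversely, incoming lymphocytes contribute β-actin but little Il7, which could modestly lower the ratio and favour an unnecessarily high dose. Efficiency curves and a second cohort would not expose either problem, because the same denominator would be used again.

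Transfer colitis worries me less. Unfractionated splenic T cells include regulatory cells, and lipocalin-2 and weekly weights should reveal significant disease. Twelve weeks should allow engraftment, which flow cytometry will verify. Expansion in an empty host might flatten the differences between doses, but that would not undermine choosing the smallest effective one. Genomic DNA is adequately covered by DNase and the no-RT controls.

I am fairly confident that the normalization risks missing the effect, although I cannot tell from the dimming alone which mechanism operates. I would keep the transfer design and make two changes. First, I would select the dose on total Il7 copies per anatomically defined colon segment, extracting the whole segment with an external RNA spike to correct for recovery. Second, I would fix an adjacent piece to count epithelial cells per crypt and crypts per circumference. That would help distinguish fewer producing cells from lower expression per cell before committing a year to studying epithelial ageing.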